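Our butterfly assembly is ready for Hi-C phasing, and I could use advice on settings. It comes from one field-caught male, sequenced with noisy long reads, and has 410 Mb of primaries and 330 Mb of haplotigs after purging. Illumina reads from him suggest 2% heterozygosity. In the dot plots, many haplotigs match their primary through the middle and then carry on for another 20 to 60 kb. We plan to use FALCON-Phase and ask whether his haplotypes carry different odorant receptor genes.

Those 20 to 60 kb overhangs are what I would protect. They probably contain haplotype-specific sequence, and default FALCON-Phase placement cuts each haplotig back to its aligned span. Any receptor in an overhang would vanish during mincing and might be scored as absent. Alignment chaining will not help, because it stops at the outermost match.

Save a Merqury baseline now, and check how much your version drops. If the overhangs are being lost, modify the script that writes placements so that each placed haplotig runs from position zero to its full length, while its alignment still anchors it on the primary. After mincing again, you should recover close to 740 Mb, counting unplaced haplotigs separately. Then phase with Hi-C and test both phases together in Merqury. The peak of absent heterozygous k-mers should stay near baseline.

Compare receptors using unzip-style haplotigs against the phased primaries, as the copied primary sequence in pseudohaplotypes can conceal hemizygous genes. Retention alone does not establish that an overhang is correctly placed or phased, so verify each receptor difference with coverage and reads crossing its breakpoints.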